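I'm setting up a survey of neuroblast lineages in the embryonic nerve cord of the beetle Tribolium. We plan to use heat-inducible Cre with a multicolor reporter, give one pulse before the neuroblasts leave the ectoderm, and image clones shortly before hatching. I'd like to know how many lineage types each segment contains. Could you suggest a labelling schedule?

In fly nerve cord Flybow, an early pulse undersamples six late-delaminating lineages, and early neuroblasts' clones usually lack first-born cells. A separate stage 11 cohort supplies those lineages, though not those cells. Whether beetles with Cre behave similarly is unsettled, so check before counting types.

Tally each lineage per embryo in siblings pulsed early, pulsed around late delamination, or left unheated. Fix any substantial unheated labelling first. The tally reveals a gap without explaining it. Use the early pulse alone if it covers your targets, and keep both cohorts if some come mainly from the later one.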